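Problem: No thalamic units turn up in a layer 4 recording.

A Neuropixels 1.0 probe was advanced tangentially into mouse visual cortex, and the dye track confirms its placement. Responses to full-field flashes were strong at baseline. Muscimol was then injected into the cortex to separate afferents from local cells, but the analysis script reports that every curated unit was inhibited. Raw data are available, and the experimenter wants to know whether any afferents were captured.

Likely cause: The script expects afferents to hold their rate. They can fall to about one fifth of baseline, while cortical cells fall to about one fiftieth.

Remedy:

1. Reinstate clusters excluded solely for low amplitude, several peaks, broad footprint or multiunit status.
2. Average each unit's raw spikes (50,000 at most) on all channels, correct sampling offsets and limit the display to about 5 µV. Flag brief spikes followed by a second peak longer than 1 ms on more than 10 channels.
3. Most importantly, look for activity that survives next to nearly silent neurons. Compare remaining rates and post-drug/baseline ratios locally, omitting units with altered waveforms.
4. List units passing both tests as putative afferents. Leave those passing only one unassigned.

Verification: In the next experiment, follow muscimol with thalamic tetrodotoxin, 100 nL at 100 µM. Afferent firing should cease.

Caution: Underdosed neurons also stay active, and no suppression cutoff has been validated. Experience varies between laboratories, so run the verification in your own preparation.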